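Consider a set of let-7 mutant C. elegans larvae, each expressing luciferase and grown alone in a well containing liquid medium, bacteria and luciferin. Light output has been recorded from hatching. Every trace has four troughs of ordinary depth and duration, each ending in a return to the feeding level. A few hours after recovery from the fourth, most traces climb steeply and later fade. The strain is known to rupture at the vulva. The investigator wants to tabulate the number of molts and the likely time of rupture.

The meaning of a steep climb depends on its position. When it takes the place of an expected trough, it can mark a molt in which the pharyngeal cuticle fails to shed. That defect may appear only in liquid, so diagnosing it requires examining the heads of animals taken from the wells.

Here, all four troughs are complete, and feeding resumes before the climb. The climb also comes too soon to stand in for another molt. No trough has been replaced, and the usual reading of vulval bursting is appropriate.

Record four completed molts for each animal. Take the onset of the climb as the estimated time of rupture, and express it relative to the end of the fourth trough. List animals without a climb as having no rupture detected during the recording, and state the culture conditions.

For animals that burst, four is a minimum count, because death could conceal later molts. If the full number matters, block vulva formation with cdk-1 RNAi and record again alongside an empty-vector control.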